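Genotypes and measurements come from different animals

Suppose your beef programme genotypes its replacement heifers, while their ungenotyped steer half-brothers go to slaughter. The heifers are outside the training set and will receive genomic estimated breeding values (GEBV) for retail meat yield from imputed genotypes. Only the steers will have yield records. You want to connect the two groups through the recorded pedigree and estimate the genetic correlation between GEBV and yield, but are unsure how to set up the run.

**Setting that matters most.** Leave the GEBV residual variance free. It is tempting to hold it near zero because an error-free GEBV is purely additive. In beef cattle with imputed genotypes and recorded pedigrees, though, estimated GEBV heritability can be as low as about 0.4. Holding the residual near zero forces all variation among the heifers' predictions into the additive term, whether or not it follows the pedigree.

**What the split design changes.** No animal has both a GEBV and a yield record, so the residual covariance cannot be estimated and should be omitted. The GEBV residual variance is still estimable from the relationships among heifers, and costs one parameter.

**Procedure.**

1. Retain only heifers outside the training set whose genotypes agree with their pedigree.
2. Construct one relationship matrix covering heifers and steers, reaching back at least three generations where records allow.
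3. Pre-adjust yield for effects such as slaughter age, and delete contemporary groups with a lone steer.
4. Specify a bivariate REML animal model, fitting a mean for GEBV and contemporary group for yield.
5. Estimate five components: two additive variances, the additive covariance and two residual variances.
6. Compute the genetic correlation as the additive covariance over the product of the additive standard deviations. Compute GEBV heritability as its additive variance over its additive plus residual variance.

**Reading the output.** A heritability close to 1 with a small standard error shows that a near-zero residual is adequate. A clear shortfall could reflect genotype, imputation or pedigree errors, or weak links that let real genetic variance slip into the residual. Inspect parentage, sample identity, imputation and relatedness before choosing among them.

**Action.** Run the five-component model without a residual covariance, and report the heifers' GEBV heritability with the genetic correlation and the standard error of each.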